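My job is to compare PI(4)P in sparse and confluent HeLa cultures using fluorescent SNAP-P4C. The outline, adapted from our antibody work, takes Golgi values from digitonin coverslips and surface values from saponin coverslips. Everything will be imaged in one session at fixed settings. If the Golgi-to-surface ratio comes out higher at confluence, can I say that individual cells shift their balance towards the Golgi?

Day-to-day laser variation would be the obvious objection, but a single session takes care of it.

What bothers me is that the design was built around one reagent's weakness, and I'll be using another. Two reagents for the same target needn't miss the same things, so I may be accepting a cost for nothing. Here my numerator and denominator would come from different cells, differently extracted. I'd have a ratio of averages, and could claim a shift in each cell's balance without having measured that balance in any.

It's the antibodies that need two detergents. SNAP-P4C reveals surface, Golgi and endosomal pools at once, and since the difference is unexplained, I won't improvise. I'll fix with warm 4% paraformaldehyde plus 0.2% glutaraldehyde, quench, and give 500 nM probe in 0.5% saponin and 5% BSA for 45–60 minutes on ice, followed by cold washes and post-fixation.

The compartments may not be detected equally well, so my ratio will be a relative index, which I'll check with kinase inhibitors. I'll calculate it cell by cell, from background-subtracted means within marker-defined masks.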